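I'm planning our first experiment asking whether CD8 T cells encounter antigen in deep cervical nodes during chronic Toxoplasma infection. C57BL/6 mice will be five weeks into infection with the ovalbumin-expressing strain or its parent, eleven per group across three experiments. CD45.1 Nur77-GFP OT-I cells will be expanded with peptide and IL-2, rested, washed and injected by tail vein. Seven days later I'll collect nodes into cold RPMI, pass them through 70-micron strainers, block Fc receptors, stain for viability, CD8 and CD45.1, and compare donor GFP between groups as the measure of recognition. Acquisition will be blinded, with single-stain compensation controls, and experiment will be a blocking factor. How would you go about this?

The parental infection is a good control for inflammation and culture history, and blinding and blocking protect the comparison. Which assumption remains untested? Everything rests on GFP distinguishing stimulated from unstimulated donors a week after transfer. These cells have already been strongly activated, and the reporter reflects only recent signalling. If the groups looked alike, you could not tell absent antigen from a failed readout.

That is a gap in the design, but it does not predict failure. The rest comes from limited experimental evidence: expanded OT-I cells in chronic Toxoplasma infection can be equally green at day seven with or without ovalbumin, yet divide far more when it is present. Nobody has established why, and it may not apply to naive cells or earlier harvests.

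I would therefore let proliferation decide. Label the cells with CellTrace Violet just before injection, and compare the fully diluted fraction of CD45.1 donors between infections at day seven. Record GFP in the same samples to see whether it agrees before trusting it. Greater dilution with ovalbumin would demonstrate recognition, with the caveat that divided cells can arrive from other sites.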